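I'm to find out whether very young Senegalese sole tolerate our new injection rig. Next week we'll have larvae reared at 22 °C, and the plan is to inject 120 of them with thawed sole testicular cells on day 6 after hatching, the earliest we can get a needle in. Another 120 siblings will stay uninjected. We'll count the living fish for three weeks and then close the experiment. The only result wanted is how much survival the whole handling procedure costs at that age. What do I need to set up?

Day 6 makes me pause, since age matters when the aim is to get donor cells incorporated. For that I'd inject at the onset of metamorphosis, around day 10 and 5.2 mm at this temperature. About a quarter of those larvae carry labelled cells three weeks later, and day 6 gives less than half that rate.

But nobody is scoring incorporation here. The question is how well the youngest larvae survive handling, and older fish couldn't answer it. Day 6 is the right day, so these are my steps.

1. I'll assign siblings at random to the two groups, with replicate tanks at equal density, and write down each starting count.
2. I'll thaw the testis fragments at 40 °C for 140 seconds. They then get two hours at 22 °C in 1.5 mL PBS with 0.25% trypsin, 0.5% FBS and 200 units of DNase I.
3. I'll stop the digestion with 500 µL L-15 containing 0.5% FBS, filter at 80 µm and wash twice at 400 g for 10 minutes at 15 °C.
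4. Each larva due for injection gets one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL intraperitoneally through a 40–60 µm needle opening. The controls get neither, since I want the cost of the whole procedure.
5. Both groups will be reared side by side at 20 °C on the same feed. I'll remove and record dead larvae daily.
6. At three weeks I'll divide the number alive by the starting number in each tank. Then I'll subtract mean injected survival from mean control survival and report the difference with a confidence interval based on the tanks.

Young larvae also die without any handling, and the siblings will show me that background loss. I'll book the rig for day 6 and run it as planned.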